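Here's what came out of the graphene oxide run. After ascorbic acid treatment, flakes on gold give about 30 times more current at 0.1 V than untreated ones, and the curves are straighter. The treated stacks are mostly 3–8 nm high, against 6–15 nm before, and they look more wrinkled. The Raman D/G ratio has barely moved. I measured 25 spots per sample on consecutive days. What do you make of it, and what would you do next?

You probably have partial reduction, but I wouldn't quote 30 times as a conductivity gain yet. Higher current and straighter curves both fit, and D/G often changes little because reduction creates small graphitic domains while leaving many defects.

The main complication is thickness. Halving it gives only twice the current for a simple resistor, but can give far more if tunnelling or hopping dominates. Leakage from tip to gold can also mimic conduction up to roughly 20 nm, which would favour your thinner stacks, though the limit is far lower on some setups. Oxygen and water loss shrink the layer spacing, though you may also have fewer layers. Tip condition and humidity could have differed between days too.

1. Plot your existing log currents against height. A gap that survives in the 6 to 8 nm overlap supports reduction, while one shared trend points to thickness.
2. Alternate both samples in one session with one tip, at about 5 nN under dry nitrogen, checking bare gold between them. Aim for ten or more separate flakes each at matched heights, avoiding wrinkles, edges and holes.
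3. Include a control processed without ascorbic acid, and rinse everything thoroughly. Check for leakage with insulating and conducting flakes, such as hBN and graphite, across your heights. Trust only heights where hBN is silent and graphite conducts, using thicker continuous stacks if needed.
4. Confirm the chemistry by XPS, looking for loss of oxygen-bound carbon. More cheaply, the UV absorption peak should move from about 230 nm towards 260 nm. Residual ascorbate absorbs there too, so wash well.

If you need an actual conductivity, make films on glass and use a four-point probe, which removes the tip contact from the result.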